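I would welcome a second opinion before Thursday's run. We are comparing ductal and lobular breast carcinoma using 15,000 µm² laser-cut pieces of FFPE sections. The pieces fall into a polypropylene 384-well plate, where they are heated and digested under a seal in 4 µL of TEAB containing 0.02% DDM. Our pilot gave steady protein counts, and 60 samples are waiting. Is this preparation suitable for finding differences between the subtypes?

Yes, go ahead with your current buffer. DDM can cost identifications when fixed tissue is processed in droplets suspended from a Teflon chip. That surface and its small contact area probably capture little protein, leaving detergent with little to contribute. There, 13 µL of 25 mM TEAB alone is the starting point, although laboratories disagree and anyone adopting it should test it on matched regions.

Your samples are heated and digested against polypropylene. Tiny amounts of protein readily stick to those walls, so DDM still has its usual job.

Keep the pilot's volumes, heating and digestion unchanged. Randomise the two subtypes across plate positions and injection order, and inspect the seal after heating. Include reagent blanks and pieces of empty slide membrane, because background alone can produce several hundred protein groups. Review identifications, coefficients of variation and missed cleavages before testing for subtype differences. If you want to confirm the detergent dose, compare at least five matched regions per concentration, including zero, and search each set separately.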